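Pooled stem cell screens are meant to find transcription factors that drive differentiation. Potent factors act within a day, but their cells then divide slowly and die more often while undifferentiated neighbours multiply, so late harvests lose strong hits. Any growing mixture can shed the evidence of an early response.

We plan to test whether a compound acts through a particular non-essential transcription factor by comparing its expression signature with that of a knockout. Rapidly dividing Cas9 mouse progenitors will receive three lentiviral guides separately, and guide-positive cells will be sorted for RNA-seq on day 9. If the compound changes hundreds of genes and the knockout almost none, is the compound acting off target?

The sorted pool is also a growing mixture, since many guide-positive cells keep a working gene. They could overtake the knockouts as undifferentiated cells overtake differentiating ones, or the knockouts could compensate. Which happens here is unknown, but either could get a selective compound wrongly discarded.

In such pools, a broad signature on days 3–5 can be gone by about day 7, even for a non-essential factor. Not every lab sees this, so check it, and treat the mismatch as inconclusive meanwhile.

1. Repeat the knockout with a day 4 harvest, adding days 3, 5 and 7 if possible. Use day 2 for any essential target.
2. Include time-matched non-targeting and safe-locus controls, and measure frameshifts or protein loss each time.
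3. Compare the compound with the earliest signature that all three guides reproduce.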